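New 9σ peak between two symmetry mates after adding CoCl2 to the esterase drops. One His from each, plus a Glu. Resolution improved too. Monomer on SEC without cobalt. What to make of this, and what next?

That is very likely a metal, probably cobalt, bridging a crystal contact. Two His and a Glu make a typical site, and tying neighbouring molecules together would explain the better resolution. I'd treat it as a useful crystallization artefact unless solution data say otherwise.

Model Co and look for distances of about 2.0 to 2.2 Å, with waters probably completing an octahedron. Refine the occupancy and check that the B factor resembles those of the ligands. If the two His are the same residue, the metal may lie on a twofold, where its occupancy is capped at 0.5 and the Glu will have a symmetry partner too. Make sure the coordination restraints include the symmetry mate, or refinement may push the ligands away.

The quickest check for a metal is an anomalous difference map from the data you already have, processed with Friedel pairs separate. Cobalt gives nearly 2 anomalous electrons at 1 Å and about 3.6 at Cu Kα. Check your cobalt-free data for an empty site as well. Even a site that fills only with CoCl2 can hold stray zinc or nickel from purification, since both bind these ligands well. If the identity matters, take an X-ray emission spectrum at about 12 keV, then collect either side of the edges of Co (7,680 and 7,750 eV), Zn (9,600 and 9,700 eV) and any other candidate it shows. A jump in the peak across the Co edge shows cobalt is present, and a jump at another edge too means a mixed site. Otherwise, call the cobalt provisional.

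To test for assembly in solution, run SEC, ideally with MALS, with 0.1 to 1 mM CoCl2 in both sample and running buffer, leaving out DTT, EDTA and phosphate. Your cobalt-free run can't answer that. If it stays monomeric, report a lattice site. If it shifts, check whether EDTA reverses it, whether the ligands are conserved, and whether a His to Ala mutation affects assembly or activity before claiming a biological role.

Either way, keep the cobalt and screen roughly 1 to 20 mM, with Ni and Zn alongside, as you may gain more resolution.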